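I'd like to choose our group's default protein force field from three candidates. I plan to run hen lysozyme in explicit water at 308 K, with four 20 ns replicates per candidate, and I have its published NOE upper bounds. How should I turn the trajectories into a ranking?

Your repeats all share one test case and one yardstick, so any uncertainty from those choices stays out of the error bars. Neuroscientists meet this when matching network layers to brain regions: the best layer replicates across listeners, then changes with the comparison metric. With only lysozyme and NOEs, your winner will look more secure than it is.

Aim for dozens of diverse monomers in triplicate. Because NOEs are ensemble averages, pool equal-length runs before scoring: R = [mean(r^−p)]^(−1/p) over all frames, trying p = 3 and 6. Average the excess over the bounds across all restraints, and inspect the largest violations, since one misassigned residue can tilt the result. Add J-couplings, hydrogen bonds and radius of gyration. Then fit a mixed-effects model per metric, with force field fixed and protein random, and report any conflicts.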